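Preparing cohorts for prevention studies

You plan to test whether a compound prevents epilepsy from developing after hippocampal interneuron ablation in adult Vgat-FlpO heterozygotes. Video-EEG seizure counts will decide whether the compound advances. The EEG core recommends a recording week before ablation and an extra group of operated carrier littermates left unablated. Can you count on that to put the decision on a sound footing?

Yes, for revealing existing epilepsy in the cohort, though no head-to-head test shows it to be the best design. In an affected colony, about half of injected, implanted carriers seize without ablation. Skip the check, and you may reject a compound for failing to prevent epilepsy that had already begun.

1. Use an ablation triggered separately from surgery, so that there is time to observe the mice first.
2. After two weeks of healing, record continuously for seven days. Recovery alone does not remove the problem.
3. Review all carriers together, because a single animal can have a quiet week and still be epileptic.
4. Keep the identically operated, unablated carriers alongside the ablated compound and vehicle groups. They show the course of background seizures.
5. Record through ablation and four weeks beyond, tallying each week, since early clusters need not become lasting epilepsy.
6. Judge prevention only if all baselines are seizure-free and lasting seizures are confined to ablated mice. If carriers already seized, compare changes from baseline and judge the compound on whether it limits worsening.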